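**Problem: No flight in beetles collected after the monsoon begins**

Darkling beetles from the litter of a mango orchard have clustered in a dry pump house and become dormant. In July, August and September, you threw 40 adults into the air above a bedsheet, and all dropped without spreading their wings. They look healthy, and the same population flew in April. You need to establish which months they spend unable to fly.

**Retest them on a wet tile surrounded by water.** A dormant beetle may make no response to being thrown even though it can fly, so your zeros do not establish any flightless period. Beetles that shelter from rain can keep their urge to escape wetness. The tile uses that urge while cutting off escape on foot. Light and food are poor alternatives because dormant beetles may disregard both.

1. Lay an earthen tile in a plastic tray and pour in water until the tile is half covered. The top should be wet but exposed. Leave water on all sides, since any contact with a wall lets beetles walk out.
2. Run a pilot with dormant beetles from the pump house, as active ones may respond differently. Toss one group and put another on the tile. Flight in either test counts as evidence of ability.
3. Time the pilot takeoffs. There is no established waiting period, so set a cutoff well beyond the slowest. Keep that cutoff, the water level and the time of day constant.
4. Collect about 20 beetles at random, set them on the tile and leave them alone. Run them singly if you need independent observations, because one departure may prompt others.
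5. Score each as "flew," "no flight" or "entered water." Report the number flying out of the number tested.
6. Repeat every month until after the population becomes active again.

**If there is still no flight,** check the arrangement with active adults when you can get them, and try another escape stimulus. Do not report degenerated muscles unless you have seen them by dissection. Some diapausing beetles do lose theirs.

Support for this method is qualitative and limited to one tropical species, so your pilot matters. It detects takeoff, gives no measure of endurance, and misses an unknown share of capable fliers.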